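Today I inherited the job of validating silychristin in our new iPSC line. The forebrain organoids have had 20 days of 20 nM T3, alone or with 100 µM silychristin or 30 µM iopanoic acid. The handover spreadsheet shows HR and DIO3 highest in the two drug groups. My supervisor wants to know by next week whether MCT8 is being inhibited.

I would have wanted those genes to fall, but either drug can raise them under chronic T3, so the spreadsheet cannot decide this.

What I need is the fraction of hormone removed. I will replace all the medium, include organoid-free wells, and sample after 60 hours. If 1 − (organoid-well T3 / organoid-free T3) drops relative to T3 alone while the tissue stays intact, I have evidence of inhibition. Then I will measure 3,3′-T2 and 3′-T1. Unchanged proportions would favour transport inhibition, while my iopanoic acid wells should show mostly T2.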